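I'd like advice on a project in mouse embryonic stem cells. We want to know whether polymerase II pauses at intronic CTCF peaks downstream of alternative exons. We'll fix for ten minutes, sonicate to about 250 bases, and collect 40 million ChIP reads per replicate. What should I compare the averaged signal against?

Your sites are physically unlike the DNA around them, so equal amounts of protein needn't give equal signals. Whenever groups differ in how readily they produce a reading, the more productive one seems to have more of what's being measured. Neuroscientists face this in hippocampal slices, where cells with the activity gene Fos induced flash more dimly per spike than their neighbours. Nobody knows why.

Your CTCF sites resemble the brighter neighbours. They give up extra DNA, probably because they are accessible, and could suggest a pause where none exists.

Compare against matched input, which alone can peak two- to threefold there while IgG and unbound sites stay flat. Aim for about 40 million input reads too, processed identically. Give each peak an unbound partner in the same transcript, equally far from a splice site, and use Fisher's exact test on ChIP and input counts at peaks versus partners. If ChIP per input read is higher at the peaks, make sure that input doesn't dip, and look for a coincident sense-strand GRO-seq peak before calling it pausing.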